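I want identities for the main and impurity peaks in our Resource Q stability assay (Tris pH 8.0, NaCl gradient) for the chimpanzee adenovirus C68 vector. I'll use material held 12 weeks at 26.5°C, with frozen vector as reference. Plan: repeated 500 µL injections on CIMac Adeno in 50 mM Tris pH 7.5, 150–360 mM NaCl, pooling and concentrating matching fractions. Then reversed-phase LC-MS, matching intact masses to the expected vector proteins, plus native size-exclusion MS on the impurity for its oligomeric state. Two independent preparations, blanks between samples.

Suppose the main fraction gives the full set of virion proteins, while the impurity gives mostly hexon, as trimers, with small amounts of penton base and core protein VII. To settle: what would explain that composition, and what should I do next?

Hexon is the most abundant capsid protein and remains a stable trimer after release, so particles coming apart should yield mostly hexon trimers, with a little penton base and core material.

Could the column change or pooling have misled me? Carryover from the main peak would bring the other virion proteins in their usual proportions, and intact particles would not run as free trimers on native size exclusion. It might contribute traces, but cannot explain the bulk of this fraction. Both columns are strong anion exchangers run in Tris and NaCl at similar pH, and free hexon and whole virions differ enough that a reversal of their order is unlikely. Reinjecting a little of each pool on Resource Q will document the retention times.

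The composition points to capsid disassembly during storage, with virions in the main peak and released hexon trimers dominating the impurity. Next I'll record those assignments with the reinjections, then follow hexon peak growth and particle peak loss over storage time against the frozen reference.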